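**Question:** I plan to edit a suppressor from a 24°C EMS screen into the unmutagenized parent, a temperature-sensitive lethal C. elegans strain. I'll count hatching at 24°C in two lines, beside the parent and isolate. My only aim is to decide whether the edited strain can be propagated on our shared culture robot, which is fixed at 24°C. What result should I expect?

**Best answer:** Anything from the isolate's hatch rate to almost nothing. You are giving one component a pass-or-fail test that a whole genome was selected to pass, and improvement that falls short of the pass mark goes unseen. A real suppressor can therefore barely rescue at the screening temperature, probably because it has lost helper variants, while working half a degree lower.

That could well happen to your lines, but it only misleads someone who reads dead embryos as proof that the allele does nothing. You are asking whether the strain can live on a robot at 24°C. One that survives only at 23.5°C is as unusable there as one with no rescue at all.

Run the assay at 24°C as planned. If hatching stays near zero, record that the strain is unsuitable for the robot.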